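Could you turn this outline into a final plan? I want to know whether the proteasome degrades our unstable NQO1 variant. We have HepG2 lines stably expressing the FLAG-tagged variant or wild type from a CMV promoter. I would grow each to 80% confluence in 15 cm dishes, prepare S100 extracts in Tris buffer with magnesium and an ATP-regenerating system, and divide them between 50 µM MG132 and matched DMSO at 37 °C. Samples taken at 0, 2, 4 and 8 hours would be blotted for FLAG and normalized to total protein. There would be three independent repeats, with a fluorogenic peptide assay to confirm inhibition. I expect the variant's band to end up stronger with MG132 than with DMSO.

An extract makes essentially no new protein, so MG132 can only preserve the variant present at time zero. That removes one worry, because any effect of the drug on CMV-driven expression cannot influence your result. It also means that the readout is slower loss of the band, and that an unstable variant may give you little signal to start with. Stable CMV expression and a 15 cm dish make a detectable band likely, though not certain.

The degradation machinery is also finite. Lysis dilutes proteasomes, ubiquitin and ligases, prolonged ultracentrifugation can pellet proteasomes, and ATP regeneration may fade before eight hours. The risk is a band that persists in both tubes, which would not exclude degradation in cells. Your peptide assay will reveal a shortage of active proteasomes, although it cannot establish that ubiquitination works, and the two- and four-hour samples cover the period when the extract should be most active. Unstable NQO1 may also be degraded without ubiquitin, so I see no reason to supplement the extract in advance.

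Aggregation could mimic degradation, but it should affect both tubes similarly and will matter little if you sample the whole mixture. Total protein is a reasonable denominator because bulk protein should change little. At 50 µM, MG132 can also inhibit calpains and cathepsins, but a neutral extract without added calcium favours neither, so protection would reasonably point to the proteasome.

Go ahead with your outline. Prepare S100 from both lines at 80% confluence, split each between 50 µM MG132 and matched DMSO with magnesium and ATP regeneration, and incubate at 37 °C. Sample at 0, 2, 4 and 8 hours, express normalized FLAG relative to each extract's starting value, and confirm inhibition with the peptide assay. Across three independent repeats, loss of the variant that outpaces wild type and is slowed by MG132 would support proteasomal degradation.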